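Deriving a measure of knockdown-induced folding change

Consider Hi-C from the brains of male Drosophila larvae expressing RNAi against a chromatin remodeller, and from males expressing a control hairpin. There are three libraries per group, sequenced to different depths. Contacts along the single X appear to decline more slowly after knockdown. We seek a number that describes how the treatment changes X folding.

Ligation samples loci that lie close together. The expected count for a locus pair at separation s is therefore C(s) = kP(s), where P is contact probability and k absorbs sequencing depth. Where P follows a power law with exponent b, taking logarithms gives log C = a + b log s. Ideally, depth changes only the intercept, although sparse counts can distort the fit.

If one group had a paired homolog and the other lacked it, the slope difference would also contain a term for refolding, since a lone fibre is predicted to decay more slowly. Here both groups are male. Their X has no paired homolog under either treatment, so that term is zero and the usual contrast applies:

Δb = b(knockdown X) − b(control X).

To estimate it, downsample raw X cis counts equally and balance each matrix without its first two diagonals. Fit the median signal at each separation, starting with 50–375 kb for 25 kb bins and checking linearity. A positive Δb beyond replicate variation indicates that knockdown makes X contact decay shallower.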